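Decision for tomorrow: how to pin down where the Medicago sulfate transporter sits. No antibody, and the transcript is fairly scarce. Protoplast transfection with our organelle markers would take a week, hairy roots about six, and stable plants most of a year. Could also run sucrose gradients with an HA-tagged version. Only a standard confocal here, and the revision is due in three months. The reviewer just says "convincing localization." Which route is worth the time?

Go with hairy roots, and use a week of protoplast work to choose the markers and check N- and C-terminal GFP fusions. Colocalization in intact Medicago roots should satisfy the reviewer, and a standard confocal is enough.

Transform native-promoter and ubiquitin-promoter versions together, since the native signal may be too faint and you have little time to repeat. Include a red compartment marker, scan sequentially, and quantify overlap in about ten independent roots, favoring weak expressors. Image untransformed roots for autofluorescence. If you have a mutant with a root phenotype, rescue with the fusion is your strongest addition.

Keep HA gradients as the fallback if fluorescence is undetectable, and skip stable plants. To distinguish tonoplast from plasma membrane, look beside the nucleus, where the two separate.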